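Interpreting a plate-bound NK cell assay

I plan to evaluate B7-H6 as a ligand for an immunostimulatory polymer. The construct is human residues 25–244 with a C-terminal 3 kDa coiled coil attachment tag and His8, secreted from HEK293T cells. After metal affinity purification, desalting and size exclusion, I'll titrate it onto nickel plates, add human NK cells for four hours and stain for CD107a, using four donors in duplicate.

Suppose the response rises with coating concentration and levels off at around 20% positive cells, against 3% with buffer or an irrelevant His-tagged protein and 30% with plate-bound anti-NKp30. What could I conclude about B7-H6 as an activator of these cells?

You could conclude that immobilised B7-H6 is sufficient to trigger dose-dependent degranulation of human NK cells, provided the pattern holds across your four donors.

A rise from 3% to 20% is substantial, at roughly 60% of the anti-NKp30 response after subtracting background. The nickel surface or His tag could in principle contribute, but the irrelevant protein shares both and gives no more than buffer. Mammalian expression followed by size exclusion also makes a stimulatory contaminant unlikely. The response fits B7-H6 engaging its known receptor, NKp30, and shows that the construct is active when anchored by its C terminus, as it would be on your polymer. That supports taking it forward.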